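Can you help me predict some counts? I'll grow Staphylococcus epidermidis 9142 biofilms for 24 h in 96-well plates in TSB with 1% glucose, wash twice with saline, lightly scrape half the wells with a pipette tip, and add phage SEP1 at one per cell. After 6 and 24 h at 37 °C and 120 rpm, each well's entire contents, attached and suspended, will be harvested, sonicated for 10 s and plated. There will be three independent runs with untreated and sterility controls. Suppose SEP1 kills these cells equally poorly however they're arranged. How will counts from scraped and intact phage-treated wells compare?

My first thought is that scraping might remove cells, lowering the count in a way that resembles better phage killing. For that to happen, though, the cells have to leave the well. Both saline washes come before scraping, and the harvest takes everything, attached and suspended, so dislodged cells are still counted. The only real exit is on the pipette tip. It would have to carry off half the biofilm to produce even a 0.3 log drop, and 90% to mimic a one-log kill. A light scrape should remove far less than that.

I also wonder whether the two kinds of well will yield colonies equally efficiently. Strain 9142 makes a sticky polysaccharide matrix, and ten seconds of sonication may leave clumps that each give a single colony. Scraping could break some up beforehand and nudge the counts upwards. However, a light scrape mostly releases flakes, and both groups then undergo hours of shaking and the same harvest and sonication, so I expect any difference to be small on a log scale.

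Finally, released cells might have better access to nutrients and grow a little more. Both groups start with essentially the same dense population and share the same limited medium, which leaves little room for a large divergence. Better access for the phage adds nothing here, since you have supposed that killing is equally poor in either arrangement.

I therefore expect scraped and intact phage-treated wells to give about the same total CFU at both 6 and 24 h, with both close to, or slightly below, their untreated controls. Counts may change between the two times, but they should move together, and scraping should not create a false appearance of improved killing.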